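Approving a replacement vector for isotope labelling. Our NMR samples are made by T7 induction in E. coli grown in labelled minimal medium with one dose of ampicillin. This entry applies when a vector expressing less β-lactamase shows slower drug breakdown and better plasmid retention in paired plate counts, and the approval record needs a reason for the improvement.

Repeat the comparison without ampicillin before crediting longer selection.

1. Induce both vectors with and without drug, because weakening the marker also lowers its production burden.
2. Plate every few hours, because overnight loss can hide differences.
3. Divide selective by plain counts. Use agar that kills only plasmid-free cells, or you will undercount carriers.
4. Subtract old retention from new in each medium. Equal gains indicate independence from selection, while a smaller drug-free gain implicates it.
5. If the gain persists, record reduced burden as probable, since this control cannot prove it.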